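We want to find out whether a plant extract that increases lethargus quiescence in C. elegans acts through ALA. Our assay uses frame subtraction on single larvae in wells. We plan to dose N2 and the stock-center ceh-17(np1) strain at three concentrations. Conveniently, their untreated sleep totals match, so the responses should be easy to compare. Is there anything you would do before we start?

Clean up the mutant first, because those matching baselines are misleading. That stock harbors fln-2(ot611), and this or another variant covers a quiescence deficit that outcrossing reveals. Any response to your extract could therefore reflect background.

Genotype fln-2 in all strains, including mating males. Backcross to verified N2, keeping np1 and losing ot611, then test all three lines with extract and vehicle. Also check whether longer motion bouts precede longer sleep bouts, accounting for repeated measurements per worm. Untreated mutants of either background are impaired in this relationship, which totals cannot show.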